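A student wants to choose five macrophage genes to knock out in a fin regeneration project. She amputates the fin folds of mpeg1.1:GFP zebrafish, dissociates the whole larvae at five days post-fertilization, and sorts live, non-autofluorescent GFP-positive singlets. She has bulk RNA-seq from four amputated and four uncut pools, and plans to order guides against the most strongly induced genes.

Confirm that macrophages express the candidates, using evidence independent of GFP, before ordering guides.

**1. Why is her sort insufficient?**

Even at this age, metaphocytes, dendritic-like cells, NK-like cells and neutrophils transcribe *mpeg1.1*. Their GFP is real, so they pass her gates. If amputation raises their share of the RNA, their genes appear induced, and she could spend months knocking out a neutrophil gene.

**2. How should she collect the cells?**

She should cross in a red *mfap4* reporter, set gates with nontransgenic, single-color and fluorescence-minus-one controls, and collect double-positive cells. This remedy needs validation. By qPCR, *cldnh* (metaphocytes), *flt3* (dendritic-like), *eomesa* (NK-like), *mpx* (neutrophils) and *col1a2* (an unidentified population) should fall relative to GFP-only and total GFP-positive cells. Dendritic-like cells especially may share both reporters. She should count residual contaminants by in situ hybridization and check GFP-only cells for lost macrophages before sequencing again.

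**3. What if validation fails?**

She should sequence single cells, sum macrophage counts within each biological replicate, and rank candidates from those sums.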